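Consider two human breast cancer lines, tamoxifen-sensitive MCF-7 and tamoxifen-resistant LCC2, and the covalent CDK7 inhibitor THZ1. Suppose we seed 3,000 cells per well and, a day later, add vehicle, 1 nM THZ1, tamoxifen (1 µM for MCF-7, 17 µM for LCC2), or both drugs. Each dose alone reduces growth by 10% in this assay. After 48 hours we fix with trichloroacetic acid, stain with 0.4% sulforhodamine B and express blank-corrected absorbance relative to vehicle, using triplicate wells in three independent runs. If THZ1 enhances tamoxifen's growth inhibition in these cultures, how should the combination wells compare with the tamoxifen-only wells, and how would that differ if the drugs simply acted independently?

A cell in a combination well encounters both drugs after a day of attachment. Tamoxifen enters quickly and alters oestrogen receptor signalling, with additional receptor-independent stress likely at 17 µM. THZ1 progressively occupies CDK7 covalently, and changes in transcription and cycling follow over hours. Both remain present until trichloroacetic acid fixes the cell, so there is no recovery interval, and the stain reports the attached protein accumulated by then.

If the drugs act independently, each leaves 90% of whatever the other allows. The combination should then read 0.90 × 0.90 = 0.81 of vehicle. A reading below tamoxifen alone is therefore expected even without any interaction.

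Exposure time could matter if cooperation developed only after several divisions, or if cells later adapted. To overturn this comparison, however, timing would have to hide or distort an effect in the measured window. Forty-eight hours allows roughly one to two doublings, every well shares that interval, and both single-drug effects are already measurable within it. Another duration might give another effect size, but that only limits the conclusion to the exposure tested.

In each line, independent action should give about 81% of vehicle, against 90% for tamoxifen alone, making the combination-to-tamoxifen ratio about 0.90. Enhancement beyond independence should put the combination reproducibly below 81%, with a ratio below 0.90. For illustration, 65% of vehicle would give a ratio of 0.72. The benchmark should be calculated from the single-drug values measured in each run.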